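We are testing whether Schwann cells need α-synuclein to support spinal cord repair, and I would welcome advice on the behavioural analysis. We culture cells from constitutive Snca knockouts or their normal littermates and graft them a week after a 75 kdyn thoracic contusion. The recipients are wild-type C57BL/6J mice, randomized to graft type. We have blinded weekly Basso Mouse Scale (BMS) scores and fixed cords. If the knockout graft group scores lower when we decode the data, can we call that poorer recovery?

Yes, you can use the usual interpretation. Low scores need extra investigation when the injured animal itself has altered dopamine signalling, as a constitutive Snca knockout does. Contusion probably increases reliance on descending dopamine, so such a mouse may step badly even though its circuits survive. Scoring before and 15 minutes after a D1/D5 agonist tests that possibility.

Your recipients are wild type. The deletion is confined to grafted Schwann cells, and the dopamine neurons projecting to the cord carry normal Snca in both groups. The donor genotype gives you no reason to add a drug challenge.

First confirm that impact parameters and pre-graft scores were comparable. Then fit a repeated-measures model to the BMS scores, with graft type, time and their interaction, and report the difference with its confidence interval. A reliably lower curve means poorer locomotor recovery with knockout grafts.

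Finally, assess graft survival and count spared axons and neurons on coded sections. Those measurements will tell you whether any functional difference comes with a difference in tissue preservation.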